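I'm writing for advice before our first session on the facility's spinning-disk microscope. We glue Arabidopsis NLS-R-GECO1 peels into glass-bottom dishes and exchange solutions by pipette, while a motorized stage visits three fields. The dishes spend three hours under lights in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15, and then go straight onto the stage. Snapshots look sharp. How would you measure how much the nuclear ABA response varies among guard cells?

Add a wash before imaging. Your dishes hold enough calcium to provoke repeated nuclear transients without ABA, even with high potassium, so some of your variation would come from the bath.

1. After opening, exchange the bath several times with 10 mM MES, 50 mM KCl and 1% sucrose, pH 6.15. Pipetting leaves liquid behind, so be thorough. A chelator is unnecessary. Wash each dish just before use, as extended deprivation may blunt responses.
2. Visit each field every ten seconds, collecting 30 baseline frames.
3. Introduce 20 µM ABA in the wash solution and follow it for 45 minutes. Using opening buffer here would stimulate the cells with calcium too.
4. Verify the sensor with 100 mM CaCl₂ for five minutes.
5. Compute (F − F₀)/F₀ using each nucleus's baseline mean, and compare areas under the curves.

This behavior has not been widely confirmed, so begin with 50-minute recordings in each buffer, including a vehicle exchange. Washed dishes should be quiet, yet still able to respond to ABA. If they fluctuate, check for residual calcium and shifting focus.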